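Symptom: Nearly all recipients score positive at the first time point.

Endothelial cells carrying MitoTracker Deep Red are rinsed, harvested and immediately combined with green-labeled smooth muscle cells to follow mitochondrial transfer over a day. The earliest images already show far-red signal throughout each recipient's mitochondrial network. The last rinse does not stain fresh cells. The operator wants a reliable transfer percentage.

Likely cause: Dye is diffusing out of the donors and labeling the mitochondria already present in the muscle cells. A clean last rinse says little about what escapes over the following hours.

Remedy: Add a day of washout, since extra rinsing alone is unlikely to help.

1. Stain the adherent endothelial cells one day early, using 100 nM dye at 37°C for 20 minutes.
2. Flush with PBS, then wash with five changes of medium.
3. Culture without dye for 24 hours, treating overnight as the minimum.
4. Aspirate, rinse and lift the cells, then pellet and wash twice before combining.

Verification: Always include wells where a 0.4 µm membrane separates donors from recipients for the entire assay. Those recipients should match an unstained-donor control while the donors remain bright. Support for the timing is narrow, so compare 1, 6, 16 and 24 hours when setting up.

If diffuse staining persists only in mixed wells, suspect dye movement through cell contacts and check with a genetically encoded mitochondrial label.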